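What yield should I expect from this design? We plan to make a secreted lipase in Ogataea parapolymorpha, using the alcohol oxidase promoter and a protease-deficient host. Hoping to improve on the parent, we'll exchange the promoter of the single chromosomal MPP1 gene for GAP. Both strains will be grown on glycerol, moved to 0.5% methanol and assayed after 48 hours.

Degradation usually tops the list of concerns for a secreted enzyme, but both strains share a protease-deficient background, so it is unlikely to decide this comparison.

Look instead at what the exchange takes away. A swap only raises expression if the new promoter beats the old one under production conditions, and an inducible promoter at full output can beat a famously strong constitutive one.

Your lipase depends on Mpp1, whose own promoter responds to methanol. With GAP there may be less activator during production, so I suspect a lower yield. You might then conclude that extra Mpp1 is harmful without ever having supplied any extra.

In Komagataella phaffii and Candida boidinii, one GAP-driven copy fails to replace the native activator gene, weakening target expression and respectively slowing or preventing growth on methanol. Additional copies can rescue growth while the concentration response remains abnormal. Your species needs its own check.

Compare one, two and three verified copies with a native-promoter control. Sample MPP1, alcohol oxidase and DAS transcripts before methanol and every hour for four hours, because an early lead can vanish. Track growth and formaldehyde over several days, treating persistent formaldehyde as a sign of imbalance. Test yield at the lowest dosage that keeps pace with the control in growth and clearance.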